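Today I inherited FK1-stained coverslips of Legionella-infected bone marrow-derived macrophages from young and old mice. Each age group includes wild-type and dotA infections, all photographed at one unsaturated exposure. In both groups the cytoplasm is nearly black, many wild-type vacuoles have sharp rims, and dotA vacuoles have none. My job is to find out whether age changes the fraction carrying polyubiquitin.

I should count these cells as they are. Staining vacuoles from a postnuclear supernatant becomes necessary when bright cytosol hides the positive control, but both groups here have dark cytoplasm and distinct controls. Reports of masking vary between labs, so I'll keep checking those controls in each replicate.

I'll pick at least 100 vacuoles per replicate independently of FK1, set the cutoff from dotA, and compare the positive fractions by age. About 65–80% is typical for wild-type vacuoles in this cell type, which gives me a rough reference.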